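How can two different kinds of cell look alike when compared? Soon after a heart attack in mice, a fluorescent marker of activated repair cells misses most of them, probably because it lights up late. They get sorted into the supposedly inactive pile. Whenever a tool reaches fewer cells than assumed, the comparison groups overlap and their differences fade.

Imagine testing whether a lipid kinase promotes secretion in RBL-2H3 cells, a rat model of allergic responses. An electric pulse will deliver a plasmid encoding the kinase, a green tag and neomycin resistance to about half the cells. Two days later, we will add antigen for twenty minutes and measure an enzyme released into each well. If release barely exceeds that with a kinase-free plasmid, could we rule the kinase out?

Once again, one group is heavily mixed with cells that resemble the other, narrowing any gap. In the heart, activated cells hide among the negatives. In the dish, ordinary cells hide among the treated ones, and their secretion erases about half the effect. Ruling out the kinase could mean discarding a real enhancer.

The heart calls for a better way of recognising cells. Here the missed cells really lack something, including resistance to the antibiotic G418, so they can be killed. Biologists usually allow a week or more for such selection, yet in this system one day can raise the expressing share to nearly 90% and make a faint effect plain.

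Before judging the kinase, start with at least twice the cells, rest them for 24 hours after the pulse, and give both groups 0.6 mg/ml G418 for another 24. Wash, compare equal numbers of living cells, and trust a negative only if a known enhancer, such as Munc13-4, works alongside it.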